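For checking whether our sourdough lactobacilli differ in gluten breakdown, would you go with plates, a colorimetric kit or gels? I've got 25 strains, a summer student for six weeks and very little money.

I'd use gels, provided you can borrow an SDS-PAGE rig, because they show gluten breakdown directly. Plates often miss the weak, cell-bound activity of lactobacilli, and most kits measure casein digestion.

Incubate washed cells at equal density in a medium with about 1% gluten at 30°C, sampling at 0 and 48 hours. Extract the whole suspension in reducing SDS buffer so precipitation doesn't look like digestion. Include uninoculated controls, one acidified to about pH 3.8, since acid activates residual wheat proteases.

Allow one week for a pilot, two for screening and the rest for retesting the best five and two poor strains from three independent cultures.

Without a rig, use homemade OPA reagent on the supernatants, which cheaply ranks strains by free amino groups.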